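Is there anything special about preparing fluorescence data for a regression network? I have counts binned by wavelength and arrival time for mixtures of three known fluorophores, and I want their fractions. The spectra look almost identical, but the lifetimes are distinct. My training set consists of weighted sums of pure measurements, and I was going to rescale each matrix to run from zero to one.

Your almost identical spectra are the detail that matters. Rescaling the matrix as a whole invites the network to use minute spectral differences, which actual mixtures may not follow. Large biases can result without appearing in synthetic tests. After forming your sums, discard the low-count wavelengths with one fixed mask, then divide every channel by its own maximum, leaving decay shape to identify the components. Preprocess measured mixtures identically. This advice rests on sparse evidence, so try both options on real samples whose fractions you know.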